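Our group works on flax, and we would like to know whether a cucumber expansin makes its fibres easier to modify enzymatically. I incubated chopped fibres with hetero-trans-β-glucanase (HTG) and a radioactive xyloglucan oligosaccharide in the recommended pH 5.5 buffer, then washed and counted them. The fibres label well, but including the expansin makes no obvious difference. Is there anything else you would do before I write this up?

Counts like yours can arise either from an ineffective expansin or from assaying at the enzyme's optimum, where enhancement can fade away. Bacterial EXLX1, for instance, tends to help HTG negligibly at 5.5, most at 4.5 and moderately at 6–6.8. That knowledge is narrow, and your cucumber protein may differ. Label fibres at all four of pH 4.5, 5.5, 6.0 and 6.8, with three expansin and three matched-buffer replicates apiece. Correct the linear rates for inactivated-enzyme blanks, and present the fold change and absolute change at every pH.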